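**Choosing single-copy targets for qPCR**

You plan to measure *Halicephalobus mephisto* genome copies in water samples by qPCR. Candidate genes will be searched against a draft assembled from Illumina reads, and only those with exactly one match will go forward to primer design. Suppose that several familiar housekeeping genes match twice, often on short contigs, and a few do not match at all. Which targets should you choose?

**How this arises:** A short-read draft is a reconstruction whose content depends on the assembler and its settings. When Platanus or SOAPdenovo2 shatters this genome, the draft becomes about 50% too long, mainly through 200–1,000 bp pieces, yet lacks up to about a tenth of the real sequence. Match counts can therefore misstate copy number in either direction.

**What to check:** Test the draft before judging any target.

1. Add up its length with a 200 bp minimum and again with a 1 kb minimum. Do likewise for drafts made with other settings.
2. Align the original reads with BWA-MEM and call SNPs with BCFtools.
3. Compare heterozygous SNPs per base with the heterozygosity GenomeScope estimates from the raw reads.

**What to avoid:** Second matches might be alleles, but that explanation is unproven and does not justify deleting them. Dropping all short contigs also removes real genes.

**Remedy:** If length falls steeply and SNPs are too scarce, reassemble with another setting or program. Repeat the searches on a draft that passes, and choose its single-match genes.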